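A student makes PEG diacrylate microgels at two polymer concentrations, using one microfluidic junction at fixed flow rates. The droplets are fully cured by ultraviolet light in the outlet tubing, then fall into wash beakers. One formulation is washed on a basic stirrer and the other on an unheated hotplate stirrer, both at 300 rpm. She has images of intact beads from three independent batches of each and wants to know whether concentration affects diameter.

**Question 1. When would using two stirrers undermine a size comparison?**

It would do so when stirring breaks the liquid into droplets. Different models at the same rpm can then give mean diameters about a third apart, although evidence for that figure is limited. Matching settings, tight replicates and speed-scaling arguments cannot exclude the bias. One would need to use a single stirrer or make every formulation on both.

**Question 2. Can the stirrers have set the size of these beads?**

They cannot, because the junction forms the droplets and the light cures them before they reach either beaker. The stirrers only circulate finished beads, which remain intact. The hardware that determines size was the same throughout.

**Question 3. How should she analyze her images?**

She should make the ordinary comparison. She calculates each batch's mean diameter, compares the log means with a two-sample t test, and reports the diameter ratio with its confidence interval. She can attribute a clear difference to polymer concentration without making extra batches on swapped stirrers.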